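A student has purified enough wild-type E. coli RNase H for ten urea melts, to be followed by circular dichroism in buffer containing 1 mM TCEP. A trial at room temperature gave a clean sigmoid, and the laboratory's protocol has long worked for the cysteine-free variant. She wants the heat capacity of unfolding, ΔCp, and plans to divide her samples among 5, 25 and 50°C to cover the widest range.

She should instead run duplicates at 15, 25, 35, 42 and 50°C, provided native baselines and solubility hold. Below 15°C, the apparent ΔG of the wild type levels off when it ought to fall. The effect depends on one cysteine and survives TCEP and overnight equilibration, so the cysteine-free variant gives no warning. Her original design would underestimate ΔCp by roughly a quarter while appearing flawless, because three temperatures always fit three parameters.

The free energies are fitted, in kelvin, to

ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)],

where Ts is the temperature of maximum stability and ΔHs is the unfolding enthalpy there. She should equilibrate the coldest samples at least overnight, then check them against a fit that omits them. Any cold range that deviates systematically beyond replicate and prediction uncertainty is excluded and reported. Bootstrapping replicates within each temperature supplies an error bar but cannot expose this bias.

The plateau is established in this one protein, and its mechanism is unknown. With other proteins, test the cold points and keep those that follow the curve.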